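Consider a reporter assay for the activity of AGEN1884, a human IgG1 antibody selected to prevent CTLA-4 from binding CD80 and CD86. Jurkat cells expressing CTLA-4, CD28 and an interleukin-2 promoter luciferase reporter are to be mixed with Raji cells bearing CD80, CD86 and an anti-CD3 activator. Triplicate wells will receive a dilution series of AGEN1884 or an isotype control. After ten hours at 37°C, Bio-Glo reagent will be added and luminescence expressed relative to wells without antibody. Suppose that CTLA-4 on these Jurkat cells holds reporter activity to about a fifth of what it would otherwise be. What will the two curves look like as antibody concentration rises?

The shape follows from competition for ligand. Anti-CD3 on the Raji cells supplies the T cell receptor signal, but strong interleukin-2 promoter activity also needs CD28 to engage CD80 or CD86. CTLA-4 binds those ligands more tightly and denies them to CD28. As AGEN1884 occupies CTLA-4, costimulation should return, and ten hours is enough for luciferase to accumulate.

One thing to consider is whether the antibody also binds CD28, which shares the ligand-binding MYPPPY motif. Blocking CD28 would depress the top of the curve, while stimulating it could raise the signal independently of CTLA-4. Either would require substantial CD28 occupancy within your dilution range. However, the proteins are only about 30% identical, and an antibody's footprint normally extends well beyond six residues into surface that differs between them. Nothing here suggests cross-reactivity, so I would not expect it to shape the result.

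The IgG1 Fc could also matter, since it can direct killing of CTLA-4-bearing cells. That requires effector cells or active complement, though. Neither Jurkat nor Raji cells are cytotoxic effectors, and ordinary assay medium supplies little complement activity. Any Fc binding to the Raji cells is unlikely to outweigh the relief of such strong inhibition.

You should therefore see AGEN1884 start at about 1 and rise sigmoidally against log concentration, levelling off as CTLA-4 becomes saturated. Since the untreated wells are held to a fifth of their uninhibited activity, complete blockade gives a plateau of roughly fivefold, or somewhat less if blockade is incomplete or the series stops short of saturation. The midpoint depends on antibody affinity and on receptor and ligand densities, so it cannot be fixed from these details. The isotype control should stay flat at about 1 throughout.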